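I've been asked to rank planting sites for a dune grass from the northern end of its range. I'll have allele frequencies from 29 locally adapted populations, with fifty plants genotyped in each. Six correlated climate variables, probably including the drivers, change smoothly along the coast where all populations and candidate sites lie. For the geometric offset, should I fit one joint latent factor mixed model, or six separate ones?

Imprecise frequencies needn't detain me with fifty plants per population. What gives me pause is estimating overlapping effects from so few locations, which can leave each coefficient poorly pinned down. In patchy landscapes, that probably distorts offsets enough to explain why stacked separate fits can outrank a joint one.

But my coast is a smooth gradient, a setting where joint fitting performs well, at least in simulation, so it is a reasonable choice and separate fits would probably gain me little.

I'll standardize the six variables, scale the sites identically, and fit them together. From that effect matrix B, I'll compute dᵀBᵀBd/L for L SNPs and differences d, and recommend the lowest-scoring sites.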